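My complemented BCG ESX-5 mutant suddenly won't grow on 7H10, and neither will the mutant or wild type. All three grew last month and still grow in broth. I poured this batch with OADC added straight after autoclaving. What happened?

The hot agar almost certainly cooked your OADC. Heat destroys the catalase and denatures the albumin, which normally protect BCG from peroxide and free fatty acids. That fits all three strains failing on plates while growing in broth.

Discard the batch and repour. For a litre, autoclave 19 g of 7H10 with 5 ml of glycerol in 900 ml of water at 121°C for 10 minutes. Cool it to 50 to 55°C in a water bath, then add 100 ml of OADC warmed to room temperature, along with any antibiotics. Pour promptly, avoid remelting, and store the plates bagged at 4°C in the dark, since light makes the medium inhibitory.

To confirm, spot dilutions of wild type on a suspect plate and a new one, using the OADC that works in your broth if possible. Incubate them bagged at 37°C. You should see microcolonies under a dissecting microscope in about 10 to 14 days, and countable colonies at three to four weeks.

If the new plates also fail, suspect a bad OADC lot, then overheated or deteriorated agar base. Including another lot of each now, or a borrowed plate known to work, could save you a month. Meanwhile, freeze stocks from your healthy broths and replate from those.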